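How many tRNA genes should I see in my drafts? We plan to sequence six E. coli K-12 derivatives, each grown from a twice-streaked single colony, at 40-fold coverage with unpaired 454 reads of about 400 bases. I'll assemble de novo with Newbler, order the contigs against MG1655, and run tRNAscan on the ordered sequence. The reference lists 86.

Best answer: Mixed cultures are the usual worry with gene counts, but your restreaking should take care of that.

I'd look instead at the fact that you are counting things after a process has had to recover them. When recovery depends on sequence, the same members go missing every time, and the consistency passes for accuracy. Copy-number typing by PCR has this problem: a variant under a primer stops one copy amplifying, and every replicate agrees on an integer that is one too low.

Your selective step is assembly. Repeats longer than a read break contigs, and ordering can then discard the short pieces. Many tRNA genes sit in tandem arrays or in the repeated rRNA operons, so all six drafts will read low together, and you could mistake that for gene loss in their ancestor.

With this pipeline, expect about 46 genes, roughly half the reference count. You might think an array would collapse to one copy of each gene, but arrays that break contigs tend to vanish whole. Most tRNAs in rRNA operons go too, and more coverage won't bring them back.

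Start with a window of 39–53, which is reasonable but unvalidated, and recentre it on the median of several trusted assemblies processed identically. Run tRNAscan on MG1655 as well, to separate annotation differences from assembly losses. Align any outlier to the reference before resequencing it. Accept gaps at shared repeat breaks, and investigate isolated tRNAs missing from unique sequence.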